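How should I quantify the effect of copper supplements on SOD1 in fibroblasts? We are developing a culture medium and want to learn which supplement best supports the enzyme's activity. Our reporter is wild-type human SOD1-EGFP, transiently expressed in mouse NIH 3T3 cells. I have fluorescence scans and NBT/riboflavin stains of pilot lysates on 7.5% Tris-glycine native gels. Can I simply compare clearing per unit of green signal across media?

The detail that matters is your pairing of an EGFP reporter with a mouse host. Under those gel conditions, the cells' own SOD1 travels too near the fusion for their cleared zones to be measured separately. Copper can also affect the host enzyme, so some of an apparent reporter response could come from a protein your scanner never sees.

Move the activity assay to SOD1-tdTomato, and reserve the green construct for imaging or denaturing blots. That recommendation rests on qualitative evidence from one cell line, so first test it in your fibroblasts. Lysates from untransfected cells and cells expressing an inactive fusion, such as G85R, should give no clearing at the reporter's positions, even with added copper. If they do, change the acrylamide percentage or running time.

For the comparison, pool and replate the cells six hours after transfection so that every medium starts with equivalent cells. Include 0.5 µM CuATSM as a positive control. Working within the linear range, divide background-corrected reporter clearing by red fluorescence, leave out the host band, and normalize to unsupplemented cells on the same gel.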